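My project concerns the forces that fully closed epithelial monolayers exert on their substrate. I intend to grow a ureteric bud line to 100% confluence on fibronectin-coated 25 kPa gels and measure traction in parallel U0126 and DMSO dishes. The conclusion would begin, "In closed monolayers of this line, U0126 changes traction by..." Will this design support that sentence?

It will. Coverage causes trouble when a claim reaches beyond the state measured, because in this system U0126 cultures pull less than controls near 80% confluence and more at closure. Your question and your sentence both specify closed monolayers, so the behavior of open sheets cannot alter your answer.

Confirm that each field is closed, keep culture time and exposure equal, and compare root mean square traction across independent repeats. Run the two groups at 100% as planned, and keep "in closed monolayers" in the conclusion.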